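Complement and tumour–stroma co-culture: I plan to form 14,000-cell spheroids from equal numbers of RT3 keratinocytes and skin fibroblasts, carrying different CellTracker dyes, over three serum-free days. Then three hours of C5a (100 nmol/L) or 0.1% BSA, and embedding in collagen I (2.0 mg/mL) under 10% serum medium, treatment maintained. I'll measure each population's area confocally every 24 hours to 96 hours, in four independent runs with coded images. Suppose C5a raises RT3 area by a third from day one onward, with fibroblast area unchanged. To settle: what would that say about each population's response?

My first thought is that area in serum reflects division as well as movement. But a third more projected area in a compact spheroid needs roughly half as much volume again. C5a would have to add that within about a day, on top of control growth, and then stop widening the gap. Early outward movement fits much better, although division will contribute to later expansion in both arms.

I also wonder about the dyes. They work best for short tracking of cells that divide little, whereas RT3 cells will dilute them over a week. Late, dim edges could be missed, but the difference is already present on day one, when labelling is strongest, and extra division would tend to hide area. Fading is unlikely to create this result.

Finally, the populations share a spheroid, so fibroblasts could respond by secreting factors or remodelling collagen without spreading further themselves.

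I would conclude that C5a increases RT3 outgrowth, most likely through early invasion, with no detectable change in fibroblast spread. That leaves open which cell senses C5a. To locate the response, I would compare RT3-only spheroids and knock down C5aR1 in each population separately.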